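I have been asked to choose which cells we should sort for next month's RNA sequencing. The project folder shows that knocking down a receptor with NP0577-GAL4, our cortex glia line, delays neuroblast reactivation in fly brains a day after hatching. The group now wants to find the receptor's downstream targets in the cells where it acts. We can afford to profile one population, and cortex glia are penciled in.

Approving that choice today could spend our budget on the wrong cells. NP0577-GAL4 appears to reach other glia besides cortex glia at this age, though the evidence is slim. I will check our stock with a nuclear reporter and Repo staining, matching age, food and temperature. Across whole hemispheres, I will assign subtypes by position and morphology before viewing the reporter, then calculate the labeled fraction of each. Any substantially labeled subtype stays on my shortlist. I will choose what to sort after knockdowns with similarly checked drivers have separated those candidates.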